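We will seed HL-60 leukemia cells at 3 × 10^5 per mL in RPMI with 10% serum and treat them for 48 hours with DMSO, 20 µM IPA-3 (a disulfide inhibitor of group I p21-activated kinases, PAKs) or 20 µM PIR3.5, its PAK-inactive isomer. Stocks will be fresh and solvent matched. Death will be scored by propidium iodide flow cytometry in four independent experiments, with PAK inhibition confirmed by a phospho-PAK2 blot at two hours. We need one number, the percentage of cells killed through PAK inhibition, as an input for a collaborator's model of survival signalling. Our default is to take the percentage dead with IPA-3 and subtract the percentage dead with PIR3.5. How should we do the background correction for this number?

The proposed subtraction requires that IPA-3 inhibit PAK, that the two causes of death combine in a known way, and that PIR3.5 reproduce all the killing IPA-3 causes by other routes. Fresh, solvent-matched stocks and four experiments address handling and precision, and the phospho-PAK2 blot can establish early inhibition.

The arithmetic is a modest problem. If the causes act independently, the difference should be divided by the fraction surviving the control. For illustration, 60% dead against 20% gives 40 percentage points by subtraction, but 50% of the cells that would otherwise have lived. Either calculation, however, treats PIR3.5 as the correct background.

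That is the least supported step. Being a PAK-inactive isomer does not establish equal off-target toxicity. Both compounds are disulfides that can react with cellular thiols, and moving the ring substituents can change their reactivity, uptake and consumption by serum. The structural difference that abolishes PAK inhibition could therefore also alter glutathione depletion or modification of other proteins. At 20 µM for 48 hours, such effects could plausibly account for much of the death. If PIR3.5 is the milder reagent, the difference overstates PAK-dependent killing, and if it is harsher, the difference understates it. Even a harmless PIR3.5 would not settle the matter, and the blot shows only that PAK was inhibited, not that this killed the cells.

Independence is also doubtful, because losing a survival signal may make thiol stress lethal when neither would kill alone. No formula applied to these three arms can separate those possibilities, and the model would inherit the error as a biological parameter.

I would therefore not supply a background-corrected value from this design as the percentage killed through PAK. Report the three death percentages as compound effects, and obtain the model input from inducible depletion of the expressed group I PAKs, verified by rescue with a depletion-resistant construct. For that experiment, use 100 × (depleted − control)/(100 − control), with each term expressed as percentage dead.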